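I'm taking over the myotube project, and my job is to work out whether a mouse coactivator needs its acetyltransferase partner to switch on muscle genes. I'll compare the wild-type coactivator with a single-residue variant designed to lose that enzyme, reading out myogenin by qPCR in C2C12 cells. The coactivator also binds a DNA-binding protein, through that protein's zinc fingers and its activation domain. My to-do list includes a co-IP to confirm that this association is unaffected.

Above all, I need to test the variant against the DNA-binding protein with each binding region removed in turn. With both present, either might keep the band on my blot, and I could overlook a broken contact. I have no evidence yet that this variant has one.

That makes six pull-downs: wild type and variant, each with the complete partner, a zinc-finger deletion and an activation-domain deletion. I'll use the same coactivator plasmids as for qPCR, since another fragment might tolerate the change differently. Inputs must match, as must coactivator levels. Unless wild type captures both deletions and the complete protein, I can't read the set.

What if the variant alone misses a deletion? Then I'll disable the two contacts one at a time in matched cells and measure myogenin, with an unaltered control that still induces it. If induction requires the missing contact, this variant says nothing definite about the enzyme.

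I'll lean toward the acetyltransferase explanation if all three pairs match. If they don't, I won't pin reduced myogenin on the enzyme alone.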